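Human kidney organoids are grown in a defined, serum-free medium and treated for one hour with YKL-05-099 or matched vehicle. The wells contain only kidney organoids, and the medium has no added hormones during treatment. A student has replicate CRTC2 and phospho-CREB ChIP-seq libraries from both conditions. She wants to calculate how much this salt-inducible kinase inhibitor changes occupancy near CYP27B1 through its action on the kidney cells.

Start with what generates the reads. Normalized density at an enhancer, D, depends on the drug and on the surrounding hormone level, H. The measured ratio is therefore R = D(drug, H after drug) / D(vehicle, H after vehicle). It isolates the drug's local action when the two hormone levels match.

In an animal they may differ. YKL-05-099 can raise parathyroid hormone (PTH) and give a PTH-sized increase in enhancer phospho-CREB, whereas the unrelated SK-124 can recruit CRTC2 without raising either. That rise is inconsistent across laboratories, so anyone dosing animals should check hormones over time and compare an unrelated inhibitor before crediting the target.

These wells, however, contain no parathyroid tissue and receive no PTH. There is no gland for the drug to stimulate, so H is equal in both conditions and the expression reduces to R = D(drug) / D(vehicle).

The student should calculate that ordinary ratio for each factor at each enhancer, check replicate agreement, and inspect raw counts because low baselines inflate ratios. She can report it as the drug's effect on the organoids, with no hormone time course.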